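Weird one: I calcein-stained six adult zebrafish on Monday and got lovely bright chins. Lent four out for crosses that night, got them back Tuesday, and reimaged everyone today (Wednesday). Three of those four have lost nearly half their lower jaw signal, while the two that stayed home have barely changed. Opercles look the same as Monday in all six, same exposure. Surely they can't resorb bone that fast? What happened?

They probably shed stained skin. Breeding tubercles, keratinized bumps on the chin in both sexes, have dead caps that take up calcein, and a whole patch can shed within a day, particularly after spawning. Resorption that fast is implausible, and the unchanged opercles argue against fading or an imaging problem.

Ask which fish spawned. Then compare Monday's images with today's: you should have lost superficial discs or rows while the jawbone outline remains. A short confocal stack of a fish that stayed home should show whether the bright material sits above the bone. If the whole jaw looks evenly dimmer, reimage at Monday's head tilt.

If you restain, expect shed patches to stay dark now and label again after about 7 to 14 days, which could pass for bone recovery. In future, avoid crosses between sessions, and exclude tubercles by depth or mask their positions with a margin, stained or not, since they can also shed without spawning.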